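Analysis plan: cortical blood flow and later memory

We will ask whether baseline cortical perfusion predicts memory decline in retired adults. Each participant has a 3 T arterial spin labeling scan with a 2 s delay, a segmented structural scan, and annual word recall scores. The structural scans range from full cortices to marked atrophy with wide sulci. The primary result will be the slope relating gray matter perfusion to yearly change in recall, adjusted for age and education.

A slope based on gray and white matter correction alone could partly reflect atrophy. Labeled water in cerebrospinal fluid (CSF) inflates cortical estimates by roughly 10% (plexus estimates by 30%) at standard delays, and CSF volume varies between participants.

We will therefore regress difference signal on gray, white and CSF fractions within 5×5 kernels, deriving perfusion from the gray coefficient. The CSF coefficient includes arterial signal and will not serve as an exchange marker. Because only simulations establish better accuracy, we will also report the slope obtained without that regressor.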